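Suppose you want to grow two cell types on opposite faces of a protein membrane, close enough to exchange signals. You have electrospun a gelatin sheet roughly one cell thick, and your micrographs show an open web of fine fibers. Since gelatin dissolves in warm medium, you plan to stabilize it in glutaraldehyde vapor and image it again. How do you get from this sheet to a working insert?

Those second images will record two exposures, because water evaporates alongside the aldehyde and can fuse the fibers. Diluting the crosslinker costs stability. Instead, spin 10 µm of gelatin onto 175 µm of polyvinylpyrrolidone (PVP) fibers, and enclose them over 25% glutaraldehyde for 90 minutes in a hood. You might expect softening PVP to flood the pores. Yet it forms a film underneath, seemingly taking up water, while gelatin diameters hold. That film supports mounting, then dissolves before you quench residual aldehyde. The benefit remains unquantified, so run bare gelatin alongside.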